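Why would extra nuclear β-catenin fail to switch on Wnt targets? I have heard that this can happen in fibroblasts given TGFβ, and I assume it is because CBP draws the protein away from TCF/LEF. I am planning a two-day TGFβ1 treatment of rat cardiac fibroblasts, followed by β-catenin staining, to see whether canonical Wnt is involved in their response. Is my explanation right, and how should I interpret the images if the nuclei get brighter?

Nobody knows the reason. The effect itself is seen in CCD-18Co human intestinal fibroblasts, where 48 hours of TGFβ1 increases nuclear and cytoplasmic β-catenin, yet TOP/FOP activity doesn't rise and AXIN2 falls. The receptor FZD8 contributes to the increase in dephosphorylated β-catenin, but that doesn't explain the missing transcription.

The protein may act through other partners, since the β-catenin/CBP inhibitor ICG-001 reduces TGFβ-induced collagen I. However, it reduces baseline collagen I too, so its effect may be independent of TGFβ, and it doesn't prove your explanation.

Laboratories get different results with TGFβ, and the pattern isn't established for rat heart cells, so test yours as follows.

First, prepare vehicle, TGFβ1 and CHIR-99021 (5 µM) cultures at the same serum concentration. Sample them for imaging and RNA at 48 hours, and at around 6 hours in case activation is brief. Add a 48-hour comparison of Apc knockdown with non-targeting siRNA.

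Next, mark nuclei with DAPI and cell boundaries with a whole-cell stain, counting everything in the cell outside the nucleus as cytoplasm. Get backgrounds from secondary-only samples, then work out:

(nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)

Nuclear brightness climbs whenever the whole cell gains β-catenin, whereas this ratio ignores a proportional gain. Pair each treatment with vehicle from the same experiment, and show both intensities alongside the ratio.

Finally, measure Axin2 mRNA. Staining for "active" β-catenin or measuring Lef1 and Tcf7 won't do, as those markers rise in the intestinal cells without activation.

CHIR-99021 should raise Axin2 and the knockdown should raise the ratio. If either fails, repair that assay before accepting a negative. With both working, brighter nuclei with no rise in ratio or Axin2 should be reported as accumulation without detectable canonical activation. If TGFβ does raise Axin2, take activation as likely, whatever the ratio, and run TOP/FOP to confirm it.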